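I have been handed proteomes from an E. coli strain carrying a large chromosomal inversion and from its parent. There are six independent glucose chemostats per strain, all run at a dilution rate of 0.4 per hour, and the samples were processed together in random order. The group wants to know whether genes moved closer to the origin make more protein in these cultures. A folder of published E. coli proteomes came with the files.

Do I need that folder? I would if I were estimating how each gene generally responds to growth rate, since one study's slopes can have wrong signs and distort a chromosome-wide trend. But every vessel here grew at 0.4 per hour, so there are no growth slopes to estimate. This is a controlled comparison of two strains, and outside wild-type data cannot measure the inversion's effect. I will calculate each protein's log fold change, plot it against its change in distance from the origin, and take the uncertainty from the replicate vessels.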